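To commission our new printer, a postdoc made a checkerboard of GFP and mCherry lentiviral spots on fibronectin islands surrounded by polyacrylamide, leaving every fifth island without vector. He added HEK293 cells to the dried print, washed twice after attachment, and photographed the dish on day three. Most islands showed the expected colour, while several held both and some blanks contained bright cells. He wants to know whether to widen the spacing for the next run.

Before changing the layout, he should remove the two washes. They look like good housekeeping, but newly attached cells grip weakly, and flowing liquid may deposit them or dislodged vector on neighbouring islands. Wider spacing would be the natural remedy for free diffusion, whereas printed vector appears mostly to remain on the surface when left alone. The repellent gel already prevents growth between islands.

He was right to seed without a preliminary rinse. On the next printing day, he should again add cells directly, in complete medium at roughly 40% confluence. The dish should rest for half an hour at room temperature and then travel smoothly to the incubator with its original medium still on it.

After two or three days, he should score the proportion of cells that fluoresce on the blanks. His present images cannot establish the cause, and the size of the washing effect is unknown, so a washed sister dish from the same print would be a useful control. He should restore washing only if that dish is cleaner.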